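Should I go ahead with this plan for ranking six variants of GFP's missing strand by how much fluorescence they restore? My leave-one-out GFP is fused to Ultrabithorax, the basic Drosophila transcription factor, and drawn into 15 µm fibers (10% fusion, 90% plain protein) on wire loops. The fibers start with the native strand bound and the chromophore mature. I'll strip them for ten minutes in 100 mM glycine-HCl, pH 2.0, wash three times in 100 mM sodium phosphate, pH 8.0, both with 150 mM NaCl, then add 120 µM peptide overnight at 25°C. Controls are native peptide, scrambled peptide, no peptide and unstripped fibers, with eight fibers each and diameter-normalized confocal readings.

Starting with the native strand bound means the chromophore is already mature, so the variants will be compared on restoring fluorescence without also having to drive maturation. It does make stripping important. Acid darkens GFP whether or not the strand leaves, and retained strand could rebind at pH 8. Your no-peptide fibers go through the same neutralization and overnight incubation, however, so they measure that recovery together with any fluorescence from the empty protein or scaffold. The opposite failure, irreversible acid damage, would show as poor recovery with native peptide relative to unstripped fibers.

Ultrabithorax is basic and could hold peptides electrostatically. It could also hold the stripped GFP, which has plenty of acidic residues and is anchored right beside it. Acid should make the two repel, but what happens when the washes restore those negative charges to a barrel missing a strand? If it binds the scaffold and cannot accept peptide, all your stripped fibers would be dark and you would have no ranking. Whether 150 mM NaCl is enough to prevent this is something only a measurement can answer.

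What has been found experimentally is that rebinding can fail even at 0.5 M NaCl, perhaps because the rim of the empty pocket sticks to Ultrabithorax. Using 1.0 to 1.25 M through stripping and refolding can rescue it, whereas 1.5 M can bring high background. Those values are empirical and not widely tested.

I would change your strip and all three washes to 1.25 M NaCl, and supply the peptides in 100 mM phosphate with 0.5 M NaCl at pH 8.0. Try a handful of fibers with and without native peptide first, and start the ranking when those groups separate clearly.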